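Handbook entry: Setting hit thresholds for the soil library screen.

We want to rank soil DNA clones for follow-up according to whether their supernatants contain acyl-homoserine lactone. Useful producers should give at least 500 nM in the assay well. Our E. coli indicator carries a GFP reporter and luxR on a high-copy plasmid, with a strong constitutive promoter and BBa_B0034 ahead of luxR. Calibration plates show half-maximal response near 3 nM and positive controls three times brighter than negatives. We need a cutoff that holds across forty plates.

The indicator combines a strong promoter, strong translation and high copy number, so LuxR is probably in great excess. Excess activator can fire the reporter without ligand and also lower induced output. Moving a cutoff within that narrow window only trades missed producers for false hits. Widen the window first, using the sensitivity this screen has to spare.

1. Measure a luxR knockout. Loss of background implicates the activator. If background remains, address the reporter promoter or readthrough instead.
2. If LuxR is responsible, give it BBa_B0033, a ribosome-binding site nominally a hundredfold weaker. Build another version that adds an inefficient start codon. Large cuts matter because a medium site may still leave a surplus. Keep reporter translation strong to preserve brightness.
3. Titrate all three indicators in spent medium from an empty-vector clone, so that calibration matches the screen. Record background-corrected fluorescence per optical density, S.
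4. Fit S = b + (a − b)c^h/(EC50^h + c^h), with concentration c, half-maximal concentration EC50 and Hill coefficient h. Inspect baseline b and plateau a separately, since b may fall while a rises.
5. Take the highest S(500 nM)/b among indicators with EC50 × 19^(1/h) at or below 500 nM. Weakening raises EC50, and this condition keeps useful producers at 95% of the response or more. Stop weakening when the margin is lost or the ratio levels off.
6. Compare the baseline with cells lacking GFP, because a denominator lost in autofluorescence inflates the ratio.
7. Run positive and negative controls on every plate. Start with a cutoff three standard deviations above the negative mean, confirm that 500 nM standards clear it comfortably, and retest hits.

The evidence for this tuning comes from BjaR in one E. coli strain, so confirm the gain with LuxR before committing the library.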